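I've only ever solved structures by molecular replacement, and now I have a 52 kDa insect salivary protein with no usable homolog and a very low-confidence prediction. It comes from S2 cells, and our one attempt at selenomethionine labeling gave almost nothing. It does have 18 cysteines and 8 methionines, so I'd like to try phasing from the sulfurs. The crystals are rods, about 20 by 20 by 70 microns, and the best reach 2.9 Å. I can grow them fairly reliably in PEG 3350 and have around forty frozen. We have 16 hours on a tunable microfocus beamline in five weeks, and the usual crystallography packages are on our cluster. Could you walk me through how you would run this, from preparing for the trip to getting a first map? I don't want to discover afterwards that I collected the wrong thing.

I would collect low-dose data at about 2.07 Å (6 keV) from 15 to 25 crystals and merge those that agree. Your 26 sulfurs should give a signal of roughly 1.5 to 2%, which is workable but difficult at 2.9 Å, so bring a derivative too.

Before the trip, ask the staff about a helium path and practice on a public sulfur SAD dataset. Freeze another twenty or so crystals from one condition, with identical cryoprotection and minimal surrounding liquid. Soak ten more for 30 to 60 seconds in cryoprotectant containing 0.25 to 0.5 M sodium iodide, which gives a strong signal at the same wavelength.

At the beamline, I would work in this order:

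- Spend the first hour checking the setup with a test crystal and seeing how quickly yours decay.
- Match the beam to the 20 micron width and collect helically along each rod, with the detector close enough to record 2.7 Å.
- Collect several 360° sweeps per crystal in 0.1 to 0.2° frames, keeping each crystal to about 5 MGy in total, as estimated with RADDOSE-3D. Resist raising the dose for resolution, because disulfides break early.
- Vary the orientation between crystals, and aim for a merged anomalous multiplicity of a few hundred.
- Reserve three hours for the iodide soaks and one higher-dose native dataset near 1 Å for refinement.

Process as you go in XDS or DIALS, keeping Friedel mates separate and indexing consistent. Cluster by intensity correlation and discard damaged frames, but keep crystals whose only fault is an anomalous correlation near zero, which is normal individually. Scaling errors can bury a signal this small, so merge with phenix.scale_and_merge, which scales locally and weights datasets to preserve it. Set minimum_datafile_fraction to 0.05 so that short sweeps are kept. It may not always win, so compare with an AIMLESS or XSCALE merge. You want an anomalous half-set correlation above 0.3 to about 4 Å, rising as you add crystals. If it stays flat in both merges after ten, switch to the iodide soaks.

Run 10,000 SHELXD trials on the better merge, cutting first where d″/σ in SHELXC falls to about 1.3, then at cutoffs from 3.5 to 4.5 Å. Seek about 17 sites per molecule if all the cysteines are paired, since disulfides appear as single peaks. Look for solutions clearly separated from the main cloud. Pass those sites to CRANK2 or Phenix AutoSol, testing both hands. The correct one should give connected density and a clear solvent boundary.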